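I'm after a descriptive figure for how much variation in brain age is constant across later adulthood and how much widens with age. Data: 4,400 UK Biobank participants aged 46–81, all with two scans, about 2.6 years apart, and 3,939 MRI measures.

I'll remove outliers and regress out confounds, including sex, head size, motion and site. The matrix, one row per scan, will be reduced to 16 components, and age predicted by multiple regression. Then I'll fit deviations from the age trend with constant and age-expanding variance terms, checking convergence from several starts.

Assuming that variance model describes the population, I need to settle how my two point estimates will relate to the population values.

Both point estimates should lie close to the population values for this brain age measure, with sampling error but no material systematic shift in either direction.

The variance model is correct by assumption, and 4,400 people spanning 35 years provide plenty of information on how spread changes with age. Fitting 16 predictors to that many people causes negligible overfitting, and agreement between starts guards against a poor numerical solution. The expanding term will probably be the less precise in relative terms. Errors in the two will tend to be opposed, since variance assigned to one is taken from the other.

Each person contributes two strongly correlated rows, which raises the question of whether treating them as independent distorts the fit. That could happen if some kinds of people contributed more rows than others. Here everyone contributes exactly two, and each scan follows the same variance model at its own age. Pooling them is much like averaging a first-scan analysis and a second-scan analysis that both target the same coefficients and variances. The correlation affects precision, so naive standard errors could be too small by a factor of up to roughly 1.4, but that does not move the point estimates.

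I can therefore keep all 8,800 scans, less outliers, and report the two fitted terms as descriptive estimates of constant and age-expanding variance over ages 46–81 in the sampled population.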